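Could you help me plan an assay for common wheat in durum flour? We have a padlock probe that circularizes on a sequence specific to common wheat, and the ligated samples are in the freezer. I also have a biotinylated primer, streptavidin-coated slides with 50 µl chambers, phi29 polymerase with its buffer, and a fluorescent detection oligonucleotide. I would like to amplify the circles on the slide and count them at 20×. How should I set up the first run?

You need one more amplification reagent, PEG 4000, at 15% final concentration. With the supplied buffer alone, products sprawl across the glass into dim patches with several peaks, which software overlooks or counts repeatedly. With PEG, each captured circle gives roughly one bright, round spot. Compaction oligonucleotides are much less effective, and adding them alongside PEG brings no gain.

1. Anneal the biotinylated primer to your circles. Capture them for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20. Save the unbound material and wash twice. Avoid drying samples onto the slide, since nearly all circles would go undetected.
2. For each chamber, combine 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl polymerase and 27.75 µl of water.
3. Amplify in sealed, humidified chambers for two hours at 37 °C, then wash twice. The products keep their shape once the PEG is gone.
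4. Stain for ten minutes at 37 °C with 100 nM detection oligonucleotide in capture buffer containing 10% dextran sulfate.
5. Wash, image at least three fields at 20×, and multiply the mean count by chamber area divided by field area.

The best PEG concentration is known for just one kind of slide, so include chambers at 0, 10, 15 and 20%, judging spot number, brightness and roundness. Measure input and unbound circles by digital PCR across the ligation junction. Your spot total should approach their difference.

Also run a dilution series and look for a log-log slope near one. Expect to work between roughly 1 fM and 10 pM, depending on the chamber, with spots merging above that. Before reporting wheat target copies, calibrate ligation and capture separately, since capture alone loses about half.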